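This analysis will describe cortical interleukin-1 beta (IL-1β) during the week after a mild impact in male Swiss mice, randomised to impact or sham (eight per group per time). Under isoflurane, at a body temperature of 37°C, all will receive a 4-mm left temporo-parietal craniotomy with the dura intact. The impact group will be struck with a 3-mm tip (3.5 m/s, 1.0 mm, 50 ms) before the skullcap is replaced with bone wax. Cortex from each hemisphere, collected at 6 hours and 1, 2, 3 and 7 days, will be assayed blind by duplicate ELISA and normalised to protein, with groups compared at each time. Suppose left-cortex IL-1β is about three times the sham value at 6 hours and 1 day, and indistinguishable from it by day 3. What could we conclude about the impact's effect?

The ELISA measures IL-1β per unit of cortical protein, whatever provoked its production, so attribution rests on what differs between the groups. Anaesthesia and craniotomy can raise IL-1β themselves, which might seem to cloud the result. However, both groups receive the same surgery at the same temperature, and each impact group has a sham group collected at the same time. The surgical response is therefore present on both sides of the comparison and cannot explain a threefold gap between randomised groups. The ratio will simply be reported relative to operated shams.

Provided the confidence intervals support the difference, we will conclude that the impact causes an early, transient rise in IL-1β in the struck cortex, beyond that due to surgery. The rise is established by 6 hours, remains about threefold at 1 day, and is no longer detectable by day 3. The day 2 samples will show how quickly it subsides, and the right cortex will show whether the response extends to the opposite hemisphere.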